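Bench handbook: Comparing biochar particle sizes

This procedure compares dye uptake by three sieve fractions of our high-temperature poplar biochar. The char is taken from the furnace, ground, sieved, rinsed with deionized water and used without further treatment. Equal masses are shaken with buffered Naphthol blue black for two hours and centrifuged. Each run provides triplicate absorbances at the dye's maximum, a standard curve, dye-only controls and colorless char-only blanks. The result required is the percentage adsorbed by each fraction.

Use the ordinary single-wavelength calculation. It becomes unreliable when char oxidized with nitric acid or harsh nitric/sulfuric acid treatment sheds brown material, which appears to bind dissolved dye and shift its band. This char has only been rinsed in water and its blanks are colorless, so that concern does not apply.

1. Subtract each fraction's own blank from its test readings, because finer fractions may leave more light-scattering particles in suspension.
2. Confirm that the readings lie within the linear range of the standards. Dilute and reread any that are too high, along with their blanks, because the calibration holds only in that range.
3. Convert absorbances to concentrations, allowing for dilution. Take C0 from the dye-only control, which accounts for losses to the tube, and Cf from the test supernatant.
4. Calculate percent adsorption as 100 × (C0 − Cf)/C0 for each tube, so that the scatter remains visible.
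5. Report each fraction's mean and standard deviation with the dose, starting concentration, pH and contact time, since uptake depends on all four.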